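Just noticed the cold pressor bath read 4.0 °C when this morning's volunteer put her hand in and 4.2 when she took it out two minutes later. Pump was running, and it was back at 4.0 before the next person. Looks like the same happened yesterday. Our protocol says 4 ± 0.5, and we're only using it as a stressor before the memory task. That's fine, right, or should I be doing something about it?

Yes, that's fine, and you don't need to change anything. A rise from 4.0 to 4.2 °C is comfortably inside your 3.5 to 4.5 range, and a little warming is just what you'd expect when a hand sheds heat into the bath for two minutes. It won't make a meaningful difference to the stress response, so both days' sessions stand and there is no deviation to report.

The things that matter are already right. The pump stops a layer of warm water forming around the hand, and the bath returns to 4.0 between volunteers, so everyone gets the same start.

Just note the start and end temperatures on the session sheet, which will let you report the actual range in your methods. You'd only need to act if it began going above 4.5 or stopped recovering between people, in which case check the water level and cooling first.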